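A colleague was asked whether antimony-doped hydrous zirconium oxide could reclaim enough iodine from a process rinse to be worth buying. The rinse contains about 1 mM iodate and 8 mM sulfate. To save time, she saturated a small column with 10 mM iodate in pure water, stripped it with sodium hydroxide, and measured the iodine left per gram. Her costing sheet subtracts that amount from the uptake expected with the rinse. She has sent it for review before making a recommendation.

This sheet could predict almost no product from a column that would actually return nearly everything it captured. Concentrated pure iodate loads roughly 1 mmol/g and leaves perhaps 0.1 to 0.2 mmol/g after stripping. Uptake from a sulfate-rich rinse may be no larger than that residue, so the subtraction can erase the whole yield.

The calculation assumes that the resistant sites fill first from any feed. Yet difficulty in removing iodate says nothing about the order of filling. With more dilute iodate and sulfate present, the residue largely vanishes. Converting the loss to a percentage would reduce the error but would still understate recovery.

The costing should rest on a new run, carried out as follows.

1. Load fresh sorbent with the process rinse at its working pH until effluent iodate settles at the feed level. Any synthetic substitute must include the sulfate, since chloride and nitrate compete too weakly.
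2. For each fraction, multiply its volume by the feed concentration minus the effluent concentration. Sum these to obtain the amount bound, including negative values where sulfate pushes iodate back out.
3. Rinse briefly and elute with 0.1 M NaOH until almost nothing more emerges. Divide the amount eluted by the amount bound, and verify any gap by assaying the solid for iodine.
4. Measure iodide in the liquids too. Antimony(III) reduces a little iodate, which can distort the balance when total uptake is small.
5. Rinse, restore the bed with 0.1 M HCl until inlet and outlet pH agree, and run several more cycles. Keep the first separate, as its recovery may be lower.

She should provisionally budget for modest capacity and nearly full recovery. Sulfate plausibly competes for the resistant sites, but lower iodate concentration could also explain the cleaner stripping. Loading at both concentrations, each with and without sulfate, and stripping identically would distinguish the two.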